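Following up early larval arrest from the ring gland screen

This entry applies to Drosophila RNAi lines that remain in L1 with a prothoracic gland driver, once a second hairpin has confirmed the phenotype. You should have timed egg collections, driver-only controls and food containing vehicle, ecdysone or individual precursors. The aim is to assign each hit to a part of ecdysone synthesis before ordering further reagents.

Most people first count L2s against vehicle. However, cholesterol or 7-dehydrocholesterol can produce mostly L2s despite widespread enzyme loss.

1. Stage all larvae on day 5 at 25°C, because partial compensation stalls at L2.
2. Calculate (precursor − vehicle)/(ecdysone − vehicle) from L3 percentages, since ecdysone defines attainable rescue.
3. Keep the cholesterol vials, because completed development implicates uptake or trafficking.
4. Order the scores along the pathway, since a leap locates the last limiting reaction and a gradient suggests general weakening.
5. Verify gradients with ring gland transcripts, because dosing differences can imitate them.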